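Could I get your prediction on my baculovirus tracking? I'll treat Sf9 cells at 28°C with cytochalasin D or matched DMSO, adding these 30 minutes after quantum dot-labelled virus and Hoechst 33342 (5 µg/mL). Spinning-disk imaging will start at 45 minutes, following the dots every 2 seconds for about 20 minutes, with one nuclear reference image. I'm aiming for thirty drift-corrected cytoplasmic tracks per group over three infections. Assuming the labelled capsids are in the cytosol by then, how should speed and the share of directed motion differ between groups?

Once in the cytosol, baculovirus nucleocapsids move by polymerising actin. The capsid protein P78/83 activates the host Arp2/3 complex, building a comet tail that pushes the particle along at very roughly 0.1 to 0.4 µm per second. Cytochalasin D caps growing barbed ends and acts within minutes, so your 15 minutes before imaging should be enough at an effective dose. Adding it after uptake also largely separates transport from entry.

I pause briefly over the Hoechst, since dying cells would move capsids poorly. But 5 µg/mL is an ordinary live-cell staining dose, and the cells will have seen it for only about an hour by the end. Its harmful effects mainly need hours of exposure or repeated violet or UV illumination, and you are taking one nuclear image. Both groups receive it equally, too, so I would leave the staining as it is.

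In DMSO, then, I expect a substantial share of tracks to show sustained, often curving runs, mixed with pauses. Their mean squared displacement should bend upwards with time. With cytochalasin D, speed should fall markedly and directed runs should become rare, leaving mostly confined or diffusive tracks. Apparent speed will not reach zero, because jiggling and localisation error remain.

Use the same classification rule for both groups and summarise each infection separately. Both speed and the directed fraction should be clearly lower with cytochalasin D across the three infections.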